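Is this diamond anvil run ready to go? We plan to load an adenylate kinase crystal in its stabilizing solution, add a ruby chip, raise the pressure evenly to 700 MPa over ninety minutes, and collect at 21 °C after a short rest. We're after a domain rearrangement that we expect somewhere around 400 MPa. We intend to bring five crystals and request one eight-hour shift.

Your ramp passes through a change of molecular shape with no stop beforehand. A crystal probably needs a long time to make such a change cooperatively. Denied that time, it can become a mixture of old and new forms and cease to diffract.

If your kinase does this, you'll record too low a pressure limit and may abandon a reachable structure. That's only a suspicion, since the evidence comes from one crystal form of Ras. There, a night well below the transition roughly doubles the usable range.

I'd change the booking so that you can try the same thing. First sacrifice a crystal to your planned ramp, following resolution and cell volume. If it diffracts well at 700 MPa, carry on. If it fails at the rearrangement, take a fresh one to about two-thirds of the failure pressure, a starting guess that should lie where volume still falls linearly. Leave it there for 12–16 hours, recheck the ruby, and then go up. This is unlikely to rescue a domain movement too large for the packing, but try the overnight hold, and then a longer one, before deciding that yours is too large.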